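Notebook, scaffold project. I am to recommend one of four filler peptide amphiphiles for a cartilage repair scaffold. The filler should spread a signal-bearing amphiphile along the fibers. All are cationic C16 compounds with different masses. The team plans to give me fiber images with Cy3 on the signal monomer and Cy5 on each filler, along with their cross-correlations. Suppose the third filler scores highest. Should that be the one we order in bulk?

The purchase would rest on a mixing rank, and those scores can't carry it alone. In this class of fibers, the mean and distribution of the correlation change when Cy3 and Cy5 switch monomers, even at 5 mol% and far from the β-sheet segment. Always having Cy3 on the signal monomer doesn't assure me that the bias cancels. Our scaffold will be unlabeled, and I should rank it in that form.

First I'll mix each plain filler with plain signal monomer before assembly, at several ratios totaling 40 µM, alongside the pure components. Once they are fully assembled, I'll take circular dichroism near 220 nm. My baseline is f × (pure signal monomer's reading) + (1 − f) × (pure filler's reading), where f is the signal monomer's fraction. A clear departure suggests mixing. Sitting on the baseline fits segregation, which could mean patches within a shared fiber, though I learn little if the two pure readings nearly coincide.

Then I'll do hydrogen/deuterium exchange. I'll dilute equimolar co-assemblies and pure fibers 100-fold from 4 mM into D2O, make sure I still have fibers, and sample from minutes to days. Mass spectrometry will give each monomer's fully deuterated fraction. I want to see the two time courses move toward each other compared with the pure fibers. Mere slowing isn't enough, because patchy fibers do that too. If several pairs look segregated and the signal monomer exchanges fast, the filler that slows it most is probably the least segregated. All this gives me an inferred order, so I won't quote a percentage mixed.

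If the team wants the image scores counted, I'll request the reversed labeling too, with several independent preparations of each handled together. Preparation means that differ clearly more across labelings than within them would show that assignment matters.

I'll use the images to flag separate fibers or large blocks, and order the filler that the unlabeled measurements support.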